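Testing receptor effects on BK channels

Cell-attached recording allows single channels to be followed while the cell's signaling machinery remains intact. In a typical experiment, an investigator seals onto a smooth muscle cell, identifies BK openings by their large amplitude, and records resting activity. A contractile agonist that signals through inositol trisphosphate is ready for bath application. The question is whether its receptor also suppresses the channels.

Raise calcium before stimulating the receptor. Superfuse 1 µM ionomycin in saline containing 1.8 mM CaCl2 until channel activity stabilizes, then introduce the agonist without withdrawing ionomycin. Express inhibition as the fraction of plateau activity lost.

Agonist alone can appear ineffective, since resting channels seldom open and the calcium it mobilizes counteracts suppression. Sustained high calcium preempts that rise and provides a measurable starting level. It also supports calcium-dependent signaling, which chelators or store depletion might interrupt. The result shows whether inhibition can occur, while leaving its physiological size unsettled.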